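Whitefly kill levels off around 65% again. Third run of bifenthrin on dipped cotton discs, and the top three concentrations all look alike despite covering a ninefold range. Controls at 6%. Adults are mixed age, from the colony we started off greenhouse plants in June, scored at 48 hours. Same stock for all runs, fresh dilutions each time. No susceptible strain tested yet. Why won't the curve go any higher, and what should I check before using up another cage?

My best bet is a mixed colony in which roughly a third of the adults are highly resistant to pyrethroids. Once the susceptible ones are dead, even a ninefold increase may not reach the rest. That is common in greenhouse whiteflies, although you can't confirm it from the plateau alone.

There are three other possibilities, in the order I'd consider them:

- Some adults may be avoiding the residue. Bifenthrin is an irritant, so look for survivors on lids and walls. Use shallow, ventilated dishes with leaf covering the whole agar surface, inverted so that adults feed in their natural position.
- The deposit may stop increasing at the top concentrations. Make those dilutions without insects, leave them for an hour and look for crystals or an oily film, since bifenthrin is barely soluble in water. If technical material separates, switch to an emulsifiable concentrate. If the dip beads on the leaf, add 0.01 to 0.02% Triton X-100, including in the controls.
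- Mixed age and sex can flatten the curve, though they rarely produce such a firm ceiling. Use adults two to five days old, ideally females.

Check the dips first, and weigh out a fresh stock, since all three runs share the old one. A weak stock would normally shift the curve rather than cap it, but it is cheap to exclude.

Then spend about 180 adults on a control, your present top concentration and that concentration as a residue coating a glass vial, with three groups of 20 each. Vials leave little room for avoidance, but read them within about three to six hours, alongside a few solvent-only vials, because unfed adults die quickly. Near-complete kill on glass points towards poor exposure on the discs. Active survivors in both, especially adults feeding calmly on treated leaf, point to resistance.

The deciding test is a borrowed susceptible strain of the same species on identical discs. If they all die, your plateau is real, and you should report survival at a diagnostic concentration instead of forcing an LC50. If you can't get one, breed from the survivors, as lower kill in their offspring would show inherited resistance.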